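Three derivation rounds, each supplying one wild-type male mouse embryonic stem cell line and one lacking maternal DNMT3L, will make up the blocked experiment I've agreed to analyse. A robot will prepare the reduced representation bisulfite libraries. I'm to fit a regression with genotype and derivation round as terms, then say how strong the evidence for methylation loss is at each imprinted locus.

Normally I'd feed the model only CpGs inside catalogued control regions, but in these cells that discards about half to nearly all of the hits at some loci. Adjusting for derivation round cannot recover sites I've already removed. I'll fit every adequately covered CpG instead, then examine the stretches between and beside the intervals before calling any evidence weak. Adjoining hits that sink from around 50% in controls to very little in mutants belong with the locus. I'll join or widen the intervals around them, document the new edges and summarise each locus on that basis.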